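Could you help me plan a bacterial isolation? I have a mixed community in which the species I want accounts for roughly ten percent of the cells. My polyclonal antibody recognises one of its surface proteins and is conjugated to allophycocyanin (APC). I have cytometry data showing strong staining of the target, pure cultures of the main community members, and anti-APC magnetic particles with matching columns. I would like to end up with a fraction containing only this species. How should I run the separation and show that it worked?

A magnetic eluate forms when the column retains bead-coated cells together with anything attached to them. Bacteria of different species can stick to each other, apparently through surface proteins, so even a specific antibody can deliver a mixture. Rinsing the column does not part them, and a strainer or second column is unlikely to. Plan on a short trypsin treatment once the beads are bound. Although that sounds likely to strip the label, both fluorescence and capture can survive it.

1. Give the cells 15 minutes with the antibody at room temperature, then wash, spinning for 5 minutes at 13,000 × g.
2. Take up the pellet in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Incubate with 10 µL particles at 4 °C for 15 minutes.
3. Wash with separation buffer, spin again and aspirate carefully. Any serum remaining will inhibit the enzyme.
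4. Suspend the cells in about 500 µL of 0.25% trypsin-EDTA and hold at 37 °C for 15 minutes. This is what releases the attached species.
5. Apply them to a conditioned column in the magnet, collect the flow-through and rinse three times with separation buffer.
6. Elute with 500 µL buffer away from the magnet.

Your antigen may be more sensitive than the Lactobacillus S-layer protein for which this is known to work. On your first run, divide the labelled sample and omit trypsin from one portion. Analyse each eluate and flow-through by cytometry, and look for surface fluorescence under the microscope. You want fewer non-fluorescent events in the treated eluate without losing target. If target escapes, digest for less time.

Draw your gates from the pure cultures, allowing for a polyclonal antibody to stain up to roughly one in seven non-target cells dimly. Base your final purity claim on plating and sequencing as well, since cytometry counts a target and its attached neighbours as a single positive.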